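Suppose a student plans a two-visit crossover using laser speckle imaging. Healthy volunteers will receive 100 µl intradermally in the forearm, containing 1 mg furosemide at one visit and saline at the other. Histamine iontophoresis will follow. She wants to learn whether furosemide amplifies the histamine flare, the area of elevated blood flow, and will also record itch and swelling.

**1. If furosemide causes neither itch nor swelling, is comparing the final flares sufficient?**

No. On laser Doppler images of healthy forearms, this dose approximately doubles saline's flare without either sign. Results are inconsistent across labs and aren't established for speckle imaging, but a similar response would masquerade as amplification.

**2. What should she measure first?**

She should image both injections without histamine in a few volunteers, at baseline and each minute for ten minutes, noting itch and swelling. Flare is the connected area around the injection exceeding the baseline pixel mean plus two standard deviations. She then subtracts saline from drug within each person, adding volunteers if noise obscures the answer.

**3. How does that decide her design?**

Matching flares without itch or swelling justify her original crossover. Otherwise, her first option is to test whether the drug-minus-saline difference is greater with histamine than without. A clear increase suggests sensitisation, though its absence doesn't exclude it. In that case, she should schedule all four conditions and a pH-matched vehicle site.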